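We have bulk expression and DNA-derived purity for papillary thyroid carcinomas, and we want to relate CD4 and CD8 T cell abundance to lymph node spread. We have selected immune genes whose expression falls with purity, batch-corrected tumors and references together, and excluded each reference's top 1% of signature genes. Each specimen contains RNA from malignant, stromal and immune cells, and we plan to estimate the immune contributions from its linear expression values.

Transcripts from different cells add, so gene g has expression Y_g = Σ_c f_c X_gc + e_g, where X holds the references, f the abundances, and e the unexplained expression. We minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0.

Write the CD4 and CD8 profiles as S + D and S − D. Their contribution becomes (f₄ + f₈)S + (f₄ − f₈)D. Similar profiles make D small, so the difference is much less constrained than the sum.

Now let one gene be extreme in a tumor. A tenfold residual costs a hundredfold, and the fit responds by shifting that loose difference, raising one subset and lowering the other. Trimming X misses this because the excess lies in e.

The exclusions must therefore be chosen from Y:

1. Compute Pearson r between f₄ and f₈ across tumors.
2. If r ≤ -0.3, form the union of every tumor's most expressed remaining signature gene.
3. Delete that set throughout Y and X, refit, and repeat until r > -0.3.

Use the refitted values, reporting the deletions and both correlations. Merge subsets if anticorrelation persists or markers run out. The cutoff is heuristic and accuracy gains are unproven, so check against subset staining.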